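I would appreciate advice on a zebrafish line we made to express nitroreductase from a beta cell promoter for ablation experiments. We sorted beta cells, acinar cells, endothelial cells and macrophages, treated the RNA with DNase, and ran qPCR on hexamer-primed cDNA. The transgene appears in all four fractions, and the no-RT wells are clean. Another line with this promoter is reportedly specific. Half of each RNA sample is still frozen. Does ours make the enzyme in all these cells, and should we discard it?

Keep the fish until you know which strand you detected. Hexamers copy sense and antisense RNA, and both give the same PCR product, although only sense RNA encodes the enzyme. DNase and no-RT controls cannot distinguish them.

The other line cannot settle this either. In mouse thymus, RIP-OVAhi gives Ova signal only in mature medullary epithelium, while RIP-mOVA, with the same promoter, gives it in several populations, including dendritic cells. Antisense RNA is a plausible, unproven explanation there, and your fish may differ.

1. Run matching fractions from nontransgenic siblings as negatives.
2. Assess carryover by measuring insulin RNA alongside the transgene. For each, calculate ΔCt against a reference gene, subtract the beta cell ΔCt, and take 2^(−ΔΔCt). A transgene value far above the insulin value argues against stray beta cells.
3. Divide each frozen sample among three reverse transcriptions. This is the decisive step. Use only the reverse primer to copy sense RNA, only the forward primer to copy antisense RNA, and enzyme without primer to measure self-priming.
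4. If the unprimed signal is substantial, repeat with tagged primers, amplifying with a tag primer and the opposing gene primer.
5. Convert Ct values to copies with standard curves and subtract background. Report sense copies, S, and their share, S/(S+A), where A is antisense copies.
6. Validate the assay by in situ hybridization for sense nitroreductase RNA, together with cell markers.

If sense RNA is confined to beta cells, the original qPCR overstated the expression pattern and gives you no reason to discard the line. If other cells contain sense RNA beyond carryover, treat them as possible enzyme producers, even when antisense predominates.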